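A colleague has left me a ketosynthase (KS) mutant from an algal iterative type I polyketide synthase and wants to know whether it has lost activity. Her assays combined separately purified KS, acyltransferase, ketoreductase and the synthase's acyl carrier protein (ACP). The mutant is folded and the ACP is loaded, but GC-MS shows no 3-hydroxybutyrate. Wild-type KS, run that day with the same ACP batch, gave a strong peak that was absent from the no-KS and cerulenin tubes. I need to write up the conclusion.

The usual reading is that no product means an impaired KS, and its weakness is that a loaded, excised ACP sometimes fails even with a competent enzyme. That possibility is the reason to include *E. coli* holo-ACP when a dissected system is untested. Here, though, the wild type makes product with this very carrier, so the detached ACP plainly works. A substitute is unnecessary. I will repeat the pair at matched enzyme concentrations and, if the result holds, report that the mutation lowers condensation below our detection limit.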